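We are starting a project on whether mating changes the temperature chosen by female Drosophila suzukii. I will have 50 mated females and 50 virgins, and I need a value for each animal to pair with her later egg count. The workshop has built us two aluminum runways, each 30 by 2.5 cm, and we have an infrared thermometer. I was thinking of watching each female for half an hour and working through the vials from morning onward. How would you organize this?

The biggest improvement is to shorten each trial to about three minutes and take one reading. Half an hour is a convention from testing groups. A solitary fly usually settles much sooner, and further watching changes the answer little. Your plan would take all day, and since preference rises during the light period, late females would read warmer regardless of mating.

1. Coat the walls and ceilings with Fluon, set an 18–30°C gradient, and allow ten minutes for equilibration. Keep the lighting steady, the room near 25°C and the humidity at 50–65%.

2. Check the infrared thermometer against a contact probe, because bare metal and plastic lids distort its readings.

3. Validate the timing, which has a narrow evidence base and cannot be assumed for your species. Compare 3, 10 and 20 minutes with about a dozen females per duration, including mated and virgin animals. Wait longer only if the drift matters relative to your expected effect. Watch for slow walkers becoming trapped at the cold end.

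4. Look for the patterns expected in laboratory fruit flies, namely warmer choices later in the day, cooler choices after being kept in darkness, and similar individual choices on consecutive days.

5. Fix a two-hour window in the flies' mid-afternoon. Interleave mated and virgin females on both runways, and stagger matings so that the interval before testing is constant.

6. Introduce one female and leave her undisturbed for three minutes. Record the temperature where she sits as her preference. You need tracking only if you also want to study movement.

7. Return her to her labeled vial and recheck the gradient before the next trial.

Flies per runway equals window length divided by trial plus handling time. With one to two minutes of handling, that is 24–30 per runway, so budget two or three afternoons. If you need more animals, add days or runways and keep the window fixed.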